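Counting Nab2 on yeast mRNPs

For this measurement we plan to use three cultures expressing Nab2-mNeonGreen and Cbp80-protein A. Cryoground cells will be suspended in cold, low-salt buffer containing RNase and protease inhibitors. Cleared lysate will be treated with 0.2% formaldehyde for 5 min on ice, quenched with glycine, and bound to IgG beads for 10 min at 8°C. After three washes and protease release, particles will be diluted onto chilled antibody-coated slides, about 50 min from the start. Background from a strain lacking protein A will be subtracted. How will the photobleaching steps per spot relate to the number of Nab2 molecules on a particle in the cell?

Each fluorescent mNeonGreen bleaches in a single abrupt drop. Provided that the tagged gene is the only source of Nab2 and the spots are well separated, the steps in a trace count the fluorescent Nab2 molecules on one Cbp80-containing particle.

That count would misrepresent the cell if much of the Nab2 fell off during purification. Here the conditions work against such loss. Nab2 binds poly(A) RNA tightly through multiple zinc fingers, low salt and cold favor retention, and the inhibitors protect both RNA and protein. Formaldehyde adds some covalent stabilization before the beads and washes, although such mild treatment will not link every molecule. With only about 50 min of cold handling, occasional loss is possible, but it is unlikely to reshape the distribution.

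The usual limits of step counting still apply. Some mNeonGreen is immature or dark, and two bleaching events occasionally merge, especially in bright spots. As a rough illustration, if 80% of tags are visible, particles with four Nab2 molecules will average about three steps, with most showing three or four. Particles with no visible Nab2 are not counted, so the distribution describes Nab2-positive particles.

Steps per spot should therefore track the number of Nab2 molecules per particle in the cell, running modestly below it. We will report the background-subtracted distribution for each of the three cultures as a reasonable, slightly conservative estimate of Nab2 copy number on nuclear cap-bound mRNPs.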